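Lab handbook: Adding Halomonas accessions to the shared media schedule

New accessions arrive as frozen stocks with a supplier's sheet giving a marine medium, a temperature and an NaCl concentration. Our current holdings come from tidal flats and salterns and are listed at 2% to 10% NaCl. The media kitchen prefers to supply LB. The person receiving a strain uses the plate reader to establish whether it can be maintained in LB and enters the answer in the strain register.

A salt requirement describes a strain in one particular base medium. For Halomonas it often rises on transfer to LB, so a flat curve at the supplier's concentration does not show that LB lacks a nutrient.

1. **Begin at 8% NaCl, even if the sheet says 2%.** Use 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, including any premix salt. This step matters most. Expect it to suit around four strains in five, including most low-salt strains that fail at their listed level.
2. **Prepare LB with 20 g total NaCl per litre as the second choice.** Higher salt does not favour every accession.
3. **Use 28 °C or 37 °C.** Take the one nearer the recommended or isolation temperature, to limit temperature stress.
4. **Preculture in each test medium and the supplier's medium.** The latter exposes dead stocks. Wait 14 days from the freezer before recording failure, because slow starts are common.
5. **Load replicate wells at OD600 0.05.** Give every medium and salt level its own blank, since backgrounds differ. Read to stationary phase, normally two to six days.
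6. **Compare rate and maximum OD600.** Rate is the slope of ln(OD600) versus time over two or more hours of exponential growth. Similar rates can conceal different final densities.
7. **Test each accession.** Closeness by 16S is a poor guide to performance.
8. **Subculture each rescue in the same medium.** This confirms sustained growth. Register the base and NaCl concentration together, since neither is enough alone.
9. **Retain the original medium after failure at the listed level, 2% and 8%.** Enter a nutrient requirement only when adding that nutrient restores growth.

Growth in LB may be slower or thinner than in the supplier's medium. Intermediate salt levels and magnesium supplements are not well explored and can be checked afterwards.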